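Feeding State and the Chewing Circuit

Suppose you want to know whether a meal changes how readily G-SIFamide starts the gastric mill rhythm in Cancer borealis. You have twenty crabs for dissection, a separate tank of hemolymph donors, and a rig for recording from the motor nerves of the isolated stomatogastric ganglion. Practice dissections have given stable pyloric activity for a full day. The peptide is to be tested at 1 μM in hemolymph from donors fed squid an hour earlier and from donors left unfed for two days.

Randomly assign each ganglion to one hemolymph type, and apply the mixture once. Testing both types in one preparation fails because a single exposure to G-SIFamide in hemolymph, or at 10 μM in saline, nearly abolishes later gastric mill activation for hours. The second treatment looks weak, and balancing the order only dilutes the feeding effect. The peptide still accelerates the pyloric rhythm, so the ganglion appears recovered.

Cut the descending inputs and wait 30 minutes. Surround the desheathed ganglion with a 300–500 μL petroleum jelly well, exchanging each solution three times. Incubate for 15 minutes in saline, then 15 in saline with 1 μM peptide, which causes no detectable desensitization. Superfuse saline for 60–90 minutes. Finish with 15 minutes in fresh, chilled hemolymph, followed directly by 15 in that hemolymph with freshly added 1 μM peptide.

Identify the rhythm by inferior cardiac (IC) bursts lasting at least one second, with pyloric interruptions and coordinated gastric neuron activity. Strict lateral gastric/dorsal gastric alternation is unnecessary. Discard the first minute, score four 200-second segments, and compare groups using one rhythmic fraction per ganglion.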